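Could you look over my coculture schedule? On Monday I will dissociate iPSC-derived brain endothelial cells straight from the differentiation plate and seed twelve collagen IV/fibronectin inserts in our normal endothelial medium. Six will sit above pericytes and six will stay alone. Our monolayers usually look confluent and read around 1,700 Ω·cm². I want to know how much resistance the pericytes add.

Change Monday's seeding medium. Resuspend the whole harvest with 10 µM Y-27632, although the cells were never frozen. This ROCK inhibitor helps them attach and spread. Without it, even confluent monocultures may reach only half their attainable resistance, and pericytes make up the shortfall, so you could report a doubling that is merely recovery from plating.

After 24 hours, replace the medium on both sides without inhibitor, and only then introduce pericytes. The evidence comes from one donor background, so check your line by also running both groups without inhibitor. A benefit confined to those inserts points to rescue.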